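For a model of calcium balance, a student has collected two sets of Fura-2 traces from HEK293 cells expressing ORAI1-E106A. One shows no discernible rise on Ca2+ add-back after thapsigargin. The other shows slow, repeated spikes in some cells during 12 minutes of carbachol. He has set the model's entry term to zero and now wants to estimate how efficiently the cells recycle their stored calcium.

The zero comes from the add-back, yet it is being applied to a different assay. A flat trace only places influx below a detection limit, which we can call D.

Suppose each spike loses an amount of calcium L to the bath. Sustained firing at frequency f then requires an average influx J of about f × L. Because much of the released calcium returns to the stores, this requirement can be small. Whenever f × L ≤ J < D, a flat add-back and continued spiking can coexist. Forcing J to zero would wrongly credit that supply to recycling.

The essential measurement is therefore spiking when J really is zero. Record triple ORAI knockouts or Gd3+-blocked cells beside mutant and control cells in 2 mM Ca2+, with carbachol set so most controls oscillate and any mutants matched for expression. Unreplaced losses should end firing after a few spikes. By the same logic, apply 5 µM Gd3+ to the mutant cells. If they stop, J was probably positive. Triple knockouts should be unchanged.

Since entry capacity differs among cells, add thapsigargin afterward to pair each pattern with its maximal entry.

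Since plateaus demand more influx than spikes, lowering J can create oscillators. Report oscillator frequency and three fractions per coverslip: oscillating (repeated returns to baseline), plateau (at least 25% of the initial peak for five minutes) and nonresponding (at most one spike).

If firing runs down, remove both J and L by repeating in 1 mM Gd3+. Restored oscillations imply intact release and reuptake. This balance says nothing about NFAT activation, which needs separate measurement.

Residual J is inferred from brief HEK293 recordings, and the inequality need not hold elsewhere. ORAI1-E106Q can permit oscillations in HEK293 cells but largely ends them in HSG salivary cells, so establish the zero anew for each system.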